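A mycologist would naturally assume that a fungus which tolerates two calcineurin inhibitors has little need of that enzyme. Yet deleting the gene can hurt far more. Both drugs must accumulate inside the cell and find partner proteins, and possibly both fall short.

A formulation chemist may likewise trust a milled drug-carrier powder that passes thermal, diffraction and infrared tests. Much of the drug can nevertheless be gone, probably through heat and shear, because its loss resembles successful packaging in all three. In each field, one fault can fool every witness.

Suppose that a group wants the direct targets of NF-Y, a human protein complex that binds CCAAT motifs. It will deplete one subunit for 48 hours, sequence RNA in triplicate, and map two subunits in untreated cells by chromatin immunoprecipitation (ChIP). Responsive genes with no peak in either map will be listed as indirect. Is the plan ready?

Here too, the confirmation shares the original test's requirements. As both inhibitors must reach their enzyme, both maps need protein to be crosslinked to DNA and caught by an antibody. Wherever that fails, a direct target will be filed as indirect. ChIP misses about a third of the sites occupied by NF-Y's yeast counterpart, often near transcription starts, though the human rate may differ.

The plan needs a third category. Responsive genes with a motif near the start but no peak should remain candidate direct targets. Another good ChIP dataset may recover many. Test the remainder by motif mutation, or by comparing ultraviolet damage in cells and naked DNA, using targeted capture of those promoters. Bound protein changes the damage pattern, so no antibody or crosslink is needed.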